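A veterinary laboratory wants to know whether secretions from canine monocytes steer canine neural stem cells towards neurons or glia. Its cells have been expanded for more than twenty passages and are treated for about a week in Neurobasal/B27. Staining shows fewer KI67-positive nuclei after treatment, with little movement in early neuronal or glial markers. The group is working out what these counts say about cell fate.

The usual approach subtracts control from treated percentages and reads zero as no differentiation signal. Its flaw is assuming that the cells could have responded.

Think of the observed change roughly as signal strength multiplied by responsiveness. Responsiveness depends on medium and culture history, and differs for each readout. A zero product can therefore come from either factor, and falling KI67 establishes responsiveness only for proliferation. In human neural stem cells, Neurobasal/B27 can conceal differentiation while division slows, and prolonged passaging can abolish the glial response.

It follows that you must hold the signal constant and vary the recipient conditions. Thaw cells below passage 10 and divide one conditioned batch between KnockOut DMEM/F-12 and Neurobasal, each with 2% B27. Treat for eight days at 5%, 12.5% and 25%, with matched cell-free controls and a known inducer. Across repeats, fit `percent positive ~ conditioning × basal medium × dose + (1 | experiment)` and inspect the interactions.

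The human evidence is exploratory and may not transfer to dogs. Accept a null only across media in which the inducer works.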